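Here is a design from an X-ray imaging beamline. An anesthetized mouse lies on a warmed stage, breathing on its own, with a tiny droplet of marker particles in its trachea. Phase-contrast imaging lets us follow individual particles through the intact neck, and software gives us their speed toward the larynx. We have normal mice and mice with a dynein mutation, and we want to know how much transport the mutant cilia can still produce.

Notice that the mouse is breathing. Every exhalation pushes on the liquid carrying those particles, and a sharper picture does nothing to remove that push. With completely motionless cilia, large-airway clearance can still run at something like eighty percent of normal. You could track every particle perfectly and call a total failure mild.

Could we measure the airflow part once and take it off everybody's speed? No, because air does most of the work where cilia have failed and adds very little where they are healthy.

So we change the preparation. Give an anesthetic overdose, confirm death, and keep the intact animal horizontal at 37°C. Deposit the particles at once and start filming within about half a minute. Cilia go on beating after death, so normal transport largely continues. Divide the mutants' early mean speed by that of identically treated controls, and multiply by a hundred.

Not every laboratory sees the same thing, so test this on your own rig. After euthanasia, normal mice should stay near their live speed, and particles in known immotile mice should barely move.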